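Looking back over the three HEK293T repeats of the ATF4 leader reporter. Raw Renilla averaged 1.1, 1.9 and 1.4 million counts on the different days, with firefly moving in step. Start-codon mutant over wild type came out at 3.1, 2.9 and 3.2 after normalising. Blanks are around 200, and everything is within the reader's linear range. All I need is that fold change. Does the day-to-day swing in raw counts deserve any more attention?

No, that swing is normal for transient transfections. A 1.7-fold range between days is easily produced by differences in cell density, transfection efficiency or reagent freshness. Firefly moves with Renilla, so the normalisation is doing its job, and your fold changes agree to about 5%. With Renilla thousands of times above blank and everything in the linear range, I wouldn't repeat anything.

For the write-up:

- Report the mutant as 3.1-fold over wild type, with an SD of 0.15 from three independent experiments, and plot all three points.
- Keep calculating the fold change within each day, averaging technical wells first so that n is three.
- If you need a statistical test, use a one-sample t-test of the log fold changes against zero. The corresponding 95% confidence interval is about 2.7 to 3.5-fold.

Call it a change in normalised reporter activity, and you have your number.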